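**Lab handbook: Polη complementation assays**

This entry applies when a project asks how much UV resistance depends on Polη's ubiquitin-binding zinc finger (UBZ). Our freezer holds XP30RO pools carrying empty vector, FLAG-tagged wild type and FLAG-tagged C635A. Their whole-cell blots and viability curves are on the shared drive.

1. Add residues 1–511 with a C-terminal nuclear localization signal, because a damaged UBZ can impair rescue more than removing it does.
2. Include a full-length PIP2 mutant, since truncation also removes that PCNA-binding box.
3. Blot chromatin fractions with and without UV, because total expression conceals poor loading.
4. If C635A loads poorly and rescues less than the truncation, estimate the contribution as (PIP2 mutant − truncation)/(wild type − vector), using doses giving 37% survival. Treat this as approximate, because other sites are deleted too.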